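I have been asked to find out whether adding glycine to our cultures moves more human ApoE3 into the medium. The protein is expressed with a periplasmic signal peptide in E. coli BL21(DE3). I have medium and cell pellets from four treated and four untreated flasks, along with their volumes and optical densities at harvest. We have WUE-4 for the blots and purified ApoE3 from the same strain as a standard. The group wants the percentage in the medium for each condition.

Can I read band intensity as amount here? WUE-4 under-detects sialylated ApoE, even after SDS-PAGE. That matters in cultured liver cells, where secreted ApoE can carry more sialic acid than cellular ApoE and a treatment can widen the gap. Such samples need paired neuraminidase and mock digests before they can be compared.

My protein comes from BL21(DE3), which does not sialylate it. That holds for the medium, the pellets and the standard, with or without glycine. Neuraminidase would have nothing to remove, so ordinary densitometry is appropriate.

1. I will clear the medium of remaining cells and lyse a known portion of each pellet in SDS sample buffer, so that insoluble ApoE is counted too. If the medium needs concentrating, I will use a 10 kDa filter and check recovery with the standard.
2. I will blot a dilution series of medium and lysate to find loads within the linear range.
3. I will run each flask's medium and lysate together under reducing conditions, with both treatment groups and a standard curve on every gel.
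4. After checking transfer with a total protein stain, I will probe with WUE-4, take an unsaturated image and subtract local background.
5. I will convert the signals to nanograms and divide by the fraction of the culture loaded. This gives the total in the medium, M, and in the cells, C.
6. I will calculate 100 × M / (M + C) for each flask and report the difference between conditions with a confidence interval, treating flasks as the replicates.

Glycine can weaken the cell wall, so I will also compare optical densities and probe the medium for a cytoplasmic protein. That will help me judge whether any extra ApoE came from broken cells.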